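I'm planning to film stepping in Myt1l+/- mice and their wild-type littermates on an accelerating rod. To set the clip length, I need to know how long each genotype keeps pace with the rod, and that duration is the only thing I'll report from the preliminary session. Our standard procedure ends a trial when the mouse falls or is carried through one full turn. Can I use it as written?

What matters most is matching the stopping point to my question, and my question is only how long the mice keep pace. A mouse that has fallen or ridden a whole turn has stopped keeping pace, so the standard procedure measures what I need.

That stopping rule causes trouble when the aim is to find out whether genotypes differ on the rotarod at all. Young adult Myt1l+/- mice on C57BL/6N fall sooner than their littermates even though their first passive rotation comes at no detectably different time. Someone surveying their motor phenotype would lose that difference by stopping early, and would need both times plus the number of turns. But time spent on the rod after that first turn forms no part of my measurement. Whether it depends on tone, weight, willingness or balance, it won't change my clip length.

So the session can run as usual.

1. I'll let the mice settle in the room and have the cages coded so that I score without knowing genotype.
2. I'll use the same ramp that I intend to film, with equal trial numbers and rests for everyone.
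3. I'll stop the clock at the first complete passive rotation or at a fall, whichever comes first. A mouse that does neither gets the 300-second limit.
4. I'll summarize the trials for each mouse, then calculate each group's average and spread, along with a confidence interval for the difference.
5. I'll describe the groups as keeping pace similarly only if that interval excludes a difference I would care about.
6. I'll choose a clip length that covers the longer runs in both groups.

My figure and conclusion will both say "time keeping pace," since that is the whole claim. I'm booking the rod and using the procedure as written.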